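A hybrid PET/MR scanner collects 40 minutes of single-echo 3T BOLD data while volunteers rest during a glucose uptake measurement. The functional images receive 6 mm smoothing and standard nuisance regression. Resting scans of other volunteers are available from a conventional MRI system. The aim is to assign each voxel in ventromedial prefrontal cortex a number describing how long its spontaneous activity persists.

Model a voxel as a mean M plus independent neural, slow artifactual and white thermal fluctuations, with variances N, S and W. Its temporal signal-to-noise ratio is

tSNR = M/√(N + S + W).

If the first two components have autocorrelations n(t) and s(t), then at nonzero lags

A(t) = [N·n(t) + S·s(t)]/(N + S + W).

Increasing W lowers A, which suggests that poor signal shortens timescales. However, smoothing shrinks W, while breathing and movement near the sinuses may enlarge S. If s outlasts n, tSNR then falls as autocorrelation lengthens, imitating persistent neural activity. This mechanism is untested and observations vary, so check the slope in your own data.

The correction follows from that shared dependence. Fit A(t) = a·exp(−bt) + c through 100 seconds. Setting A = 0.1 gives T = ln[a/(0.1 − c)]/b, provided c < 0.1. Taking M from before denoising, fit T = α + β·tSNR across voxels separately for each scanner.

Independent estimation errors should not repeat, so correlate the scanners' residual maps. Their agreement reflects structure beyond tSNR, which could still include anatomical artifacts.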